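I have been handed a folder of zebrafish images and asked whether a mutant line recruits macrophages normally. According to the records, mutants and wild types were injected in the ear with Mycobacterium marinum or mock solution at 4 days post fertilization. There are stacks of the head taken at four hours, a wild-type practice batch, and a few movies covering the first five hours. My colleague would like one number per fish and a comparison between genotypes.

My instinct is to trace the vesicle wall, but the age matters. That outline would serve on day 3. By day 4, macrophages get inside less easily and congregate around the ear, so I could label a strongly responding fish a nonresponder and overlook a real difference.

I need a rim of surrounding tissue too. With no validated width to borrow, I will use the practice batch to plot cell density against distance from the wall, ending the rim where the infected and mock curves come together. I will settle this before opening the mutant files.

Each fish gets an inside count and a rim count, and their sum is the number my colleague needs. The rim will contain residents and cells attracted by the needle, so I will subtract each genotype's mock mean from its infected mean.

I cannot simply scale up interior counts, since the evidence is qualitative and supplies no correction factor. I will watch the movies to check my boundary, then nudge it both ways and see whether my conclusion survives.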